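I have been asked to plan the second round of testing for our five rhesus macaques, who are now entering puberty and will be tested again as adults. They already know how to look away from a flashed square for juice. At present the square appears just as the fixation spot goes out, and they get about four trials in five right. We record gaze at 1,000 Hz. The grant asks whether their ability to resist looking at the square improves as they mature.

A higher adult score could mean weaker capture by the square, fewer lapses of the rule, or simply longer waiting. Capture peaks in saccades launched about 100 ms after the cue, and our present timing will hardly ever produce those.

So the task has to change first. Fixation offset will mean go, even if the square has not appeared. I will interleave 100 ms and occasional 200 ms gaps with zero-gap and overlap trials, piloting until cue-to-saccade times span 0–300 ms, with plenty at 70–170 ms. Fast guesses stay in because they establish chance. I need stable performance, then several thousand trials per monkey at each age.

For each dataset, I will plot correct / (correct + errors) against cue-to-saccade time in sliding 30 ms bins and fit a curve that can dip. My main score is where it climbs through 75%. The dip below 50% measures capture, and only the plateau's shortfall from 100% counts as lapses.

Labs disagree on this pattern, so I will bootstrap trials and check it in every animal.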